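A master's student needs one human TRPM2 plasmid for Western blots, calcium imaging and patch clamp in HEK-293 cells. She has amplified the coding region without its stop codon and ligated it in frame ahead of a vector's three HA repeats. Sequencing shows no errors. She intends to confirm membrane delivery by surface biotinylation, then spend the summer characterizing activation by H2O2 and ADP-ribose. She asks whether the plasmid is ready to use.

**Question 1. What should she expect from this plasmid, and is her planned check sufficient?**

She should expect a surface band of the correct size, almost no calcium response to H2O2, and much smaller currents than untagged TRPM2 gives, even at high ADP-ribose. Biotinylation reports location and therefore misses the defect. The triple tag probably disturbs the C-terminal NUDT9H domain, which the human channel requires to open. Whether its length, charge or conformation is responsible is unknown.

**Question 2. Exactly how should she alter it?**

She should end translation immediately after one HA copy, which brings back most of the channel's function. Keeping her in-frame junction, she can introduce a stop after the first repeat by mutagenesis. Alternatively, she can amplify the cDNA again with a reverse primer that adds one HA and a stop before the cloning site. In either case, she should sequence the product and confirm that all remaining repeats are downstream of the stop. A single FLAG is reportedly tolerated too, whereas keeping three HA copies behind a flexible linker has not been tested.

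**Question 3. How can she establish that the new plasmid serves all three purposes?**

First, she should prepare single-HA, untagged and mock-transfected cells in parallel. Second, she should compare their Fura-2 responses to 10 mM H2O2. Third, she should record with 0.2 and 0.6 mM ADP-ribose at a fixed pipette free calcium, such as 1 µM, and calculate:

Current density (pA/pF) = peak current (pA) / cell capacitance (pF).

Tagged responses should clearly exceed mock and approach untagged. She must check this herself because the supporting evidence is too limited to establish full equivalence.

Last, she should blot the biotinylated fraction, since surface detection has been shown only with the triple tag. If the signal is poor, she should improve the blot or increase loading. Restoring the repeats would bring the defect back.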